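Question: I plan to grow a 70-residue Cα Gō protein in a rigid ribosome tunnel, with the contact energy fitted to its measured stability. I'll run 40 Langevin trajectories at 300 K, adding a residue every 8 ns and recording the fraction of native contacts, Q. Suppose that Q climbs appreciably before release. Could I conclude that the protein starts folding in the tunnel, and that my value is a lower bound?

Best answer: You're feeding material into a narrow space on a fixed timetable, while only diffusion carries it away. Whenever supply outruns removal, material accumulates, and things packed together touch more often.

Here the supply is one residue every 8 ns, and removal is the chain's wandering toward the exit. Q counts native pairs that are close, whether they folded or were squeezed together. Your lower bound assumes that haste can only cost contacts, so you could be reporting an overestimate as a minimum, for a protein that actually folds after release.

Growing such a model too quickly can raise Q, apparently because residues crowd together before the chain can move outward. The interval has to allow for that transport as well as for folding. The evidence is thin, and the threshold probably depends on friction and tunnel shape, so 8 ns needs testing before you draw either conclusion.

Run another 40 trajectories at 80 ns, and compare mean Q at each chain length, with uncertainties from the independent runs. If the profiles agree, keep 8 ns. If the faster one is higher, test 80 against 800 ns, and interpret only a profile that survives a tenfold slowing.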